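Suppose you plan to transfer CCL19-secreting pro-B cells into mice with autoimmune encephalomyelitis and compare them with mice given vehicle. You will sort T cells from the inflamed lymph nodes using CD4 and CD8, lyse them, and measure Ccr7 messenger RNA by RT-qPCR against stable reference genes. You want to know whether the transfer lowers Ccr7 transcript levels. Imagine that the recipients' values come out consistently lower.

Antibody staining counts only the CCR7 that the antibody can reach.

**When does that mislead?** In inflamed mouse nodes given extra CCL19, bound ligand dims T cell staining, and brief acid washing largely restores it. Labs' results differ, so staining comparisons need checking with paired washed and unwashed aliquots.

**Does it apply here?** No. Neither sorting nor measurement uses a CCR7 antibody, and covering or internalizing the protein cannot hide its RNA.

**What should you do?** Run the qPCR as planned, and report lower normalized values as less Ccr7 transcript.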